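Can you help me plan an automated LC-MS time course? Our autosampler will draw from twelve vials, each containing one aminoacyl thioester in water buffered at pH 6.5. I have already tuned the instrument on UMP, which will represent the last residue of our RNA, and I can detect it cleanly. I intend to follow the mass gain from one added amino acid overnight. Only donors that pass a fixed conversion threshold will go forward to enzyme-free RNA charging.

Choosing a nucleotide is the natural way to mimic RNA, but here it can push useful donors below your threshold. The 5′-monoester in UMP strongly inhibits acylation of the diol, probably because the additional charge makes it harder to deprotonate. RNA's terminal residue bears a diester, whose reactivity is close to that of an unphosphorylated nucleoside. This bias arises in the vial, whatever the detector.

Retune on uridine. Its primary hydroxyl scarcely competes, so no protecting group is needed. Load each vial with 20 mM uridine and 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, and sample at room temperature for at least 24 hours. Dilute aliquots into cold buffer near pH 5 and inject promptly. Calculate conversion as mono- plus bis-esters over all uridine species, calibrating responses against UV or NMR because the esters ionise differently.

Mass alone won't locate the ester, so include 2′-deoxyuridine, which should barely react. Experience differs among laboratories, so also keep a matched UMP vial to test the suppression. Confirm your shortlist on a labelled RNA duplex.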